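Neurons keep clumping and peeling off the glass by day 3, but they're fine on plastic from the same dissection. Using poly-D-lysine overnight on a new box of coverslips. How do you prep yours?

The new glass is the likeliest culprit, since residues on coverslips can stop poly-D-lysine from sticking. I'd acid-clean them and coat as follows.

1. Soak the coverslips in 1 M HCl at 50 to 60 °C for at least four hours in a fume hood, swirling occasionally to separate them.
2. Rinse five times in ultrapure water, then store in 70% ethanol.
3. Dry them individually in the culture hood, or autoclave them.
4. Coat overnight with 0.1 mg/mL poly-D-lysine (70 to 150 kDa) in 0.1 M borate buffer, pH 8.5. Make sure they don't float.
5. Wash three times with sterile water, because free polylysine is toxic, and leave them in plating medium in the incubator until you plate.

The coating solution should spread evenly across clean glass. If it beads up, clean them again.

On your next dissection, compare washed and unwashed new coverslips with plastic and any left from the old box. If washing rescues them, you have your answer. If all the glass fails, make fresh poly-D-lysine, since plastic can forgive a weak coating, and add laminin at 5 to 10 µg/mL for two hours at 37 °C after step 5's washes.

If only the new box still fails, try concentrated nitric acid overnight or plasma cleaning, or switch to German borosilicate glass.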